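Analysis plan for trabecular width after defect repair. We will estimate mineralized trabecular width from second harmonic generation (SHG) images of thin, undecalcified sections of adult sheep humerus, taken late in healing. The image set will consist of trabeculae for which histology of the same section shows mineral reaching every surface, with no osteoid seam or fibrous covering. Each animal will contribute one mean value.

SHG outlines overstate mineralized width where deep osteoid or other unmineralized collagen continues the signal outside the bone. Our trabeculae have no such covering, so their SHG and mineral edges coincide, and registering a separate mineral map is unnecessary.

We will subtract background, apply one segmentation rule to all images and inspect the masks so that dark lamellae are retained. Widths will be sampled at regular intervals perpendicular to each trabecula's axis, then averaged by animal. We will report these SHG measurements as mineralized trabecular width without an edge correction.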